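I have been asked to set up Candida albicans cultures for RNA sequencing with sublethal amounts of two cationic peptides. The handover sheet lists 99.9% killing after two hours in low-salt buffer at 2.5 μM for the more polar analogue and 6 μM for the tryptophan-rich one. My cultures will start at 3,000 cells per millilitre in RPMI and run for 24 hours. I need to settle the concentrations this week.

My first thought is to multiply both by ten for the salt, but that could wipe out the tryptophan-rich cultures. If that peptide tolerates salt, my light inoculum and long exposure may cancel its penalty, so 6 μM might already stop growth. The polar one could need tens of times its buffer value. Composition is only a clue, and retained killing in phosphate-buffered saline would be better evidence.

I will run separate twofold series, about 0.4 to 100 μM, under my exact culture conditions. From XTT reduction I will find the concentration that cuts metabolism by 90%, then start at one quarter to one half of it.

If I cannot fit in a pilot, I will guess 1.5 to 3 μM for the tryptophan-rich peptide, a quarter to half its buffer value. For the polar one I will guess 8 to 15 times, or roughly 20 to 38 μM.

None of this is validated for transcriptomics. I will run a parallel dilution plate and extract only after seeing substantial but reduced growth and mostly intact membranes.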